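Cholesterol efflux assays estimate how well serum draws cholesterol out of cells. With human serum, one transporter, ABCA1, carries a substantial share. With mouse serum it carries only about a tenth, possibly because its preferred acceptor is scarcer, so the share must be measured with and without inducing the transporter.

A proportion can thus look like a constant of the method when it really belongs to the material first tested.

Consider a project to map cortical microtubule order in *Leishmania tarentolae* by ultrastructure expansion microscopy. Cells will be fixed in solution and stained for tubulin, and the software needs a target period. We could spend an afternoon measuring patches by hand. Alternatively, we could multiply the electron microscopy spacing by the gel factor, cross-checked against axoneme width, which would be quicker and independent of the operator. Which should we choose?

The second route transfers a ratio between unlike objects, so it will predict more resemblance than may exist. Gel and axoneme take the place of human serum, and the cortex that of mouse serum. Should the cortex expand further, the target will be too short and regular arrays will score as disordered.

For this species that remains a suspicion. In *Trypanosoma brucei*, however, the cortical period is about 300 nm, an apparent sixfold expansion, while gel, cell length and axonemes indicate about 4.7. Differences in composition are the probable reason.

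Spend the afternoon. Choose ten flat patches, project only the microtubule layer, and search each Fourier transform over 0.8–2 times the calculated period. Verify that the dominant band reproduces the stripes, then centre the window on the mean, wide enough to include every patch.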